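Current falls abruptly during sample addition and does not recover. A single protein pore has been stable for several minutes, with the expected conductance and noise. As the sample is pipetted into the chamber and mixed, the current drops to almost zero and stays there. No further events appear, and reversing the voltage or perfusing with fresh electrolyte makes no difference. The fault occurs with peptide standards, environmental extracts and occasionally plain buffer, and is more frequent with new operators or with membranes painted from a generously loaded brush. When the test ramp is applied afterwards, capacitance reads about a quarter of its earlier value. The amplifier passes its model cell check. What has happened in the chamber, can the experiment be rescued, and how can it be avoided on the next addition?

The bilayer has most likely thickened into a plug of lipid and solvent. Pipetting or mixing pushed excess material from the rim across the aperture, leaving a film too thick for the pore to span. Capacitance falls as thickness rises, which explains the reading. A blocked pore would leave capacitance unchanged, while a rupture would saturate the current.

The other candidate is an air bubble over the aperture, especially if the pipette was pushed to its second stop. Look with a magnifier, although the link to a loaded brush favours excess lipid.

The original pore is almost certainly lost, but the experiment can usually be restarted in the same chamber:

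1. Set the voltage to zero and save any valuable sample still present. Draw off any visible bubble.
2. Thin the film with a clean, lipid-free brush or an air bubble held on a pipette tip. Alternatively, lower and raise the buffer past the aperture.
3. Wait for capacitance to return near its earlier value, then check for a quiet, tight seal at 100 mV.
4. Insert a new pore, record a fresh baseline and replace any sample lost to perfusion. Data from before the drop remain usable.
5. If the film will not thin within about ten minutes, clean and dry the aperture, then repaint.

To prevent a repeat, paint with a barely wet brush and let capacitance stabilise before adding protein. Keep additions to a few percent of the chamber volume, and dispense over several seconds with the tip submerged and pointing away from the aperture. Stop at the first stop, mix gently and keep the liquid levels balanced.

Before adding protein, test each membrane with a mock addition of buffer and recheck its capacitance. This exposes overloaded membranes and gives new operators practice without costing a pore or sample.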